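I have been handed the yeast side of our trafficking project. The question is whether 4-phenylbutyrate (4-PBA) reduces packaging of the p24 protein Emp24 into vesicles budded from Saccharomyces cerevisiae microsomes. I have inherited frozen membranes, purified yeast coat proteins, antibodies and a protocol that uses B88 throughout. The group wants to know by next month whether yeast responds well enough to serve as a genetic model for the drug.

I need to be able to believe a negative result, and in B88 I couldn't. It has about 150 mM acetate, and I will be adding only around 10 mM of a weak ligand. The Sec24 B site holds the carboxylates of export signals and 4-PBA with arginines that also bind acetate. Competition could lower my baseline and shrink the response, and I might blame the species for a buffer effect.

First, I will make 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. Permeabilized mammalian cells manage without sorbitol, but I can't assume that yeast microsomes will, so I will keep ours and confirm that they bud.

Second, I have to catch the acetate that comes in with the ingredients. The thawed microsomes will be washed and resuspended in chloride buffer, and the coat proteins will be exchanged into chloride. I will check the nucleotide mix for magnesium acetate and balance sodium 4-PBA with NaCl.

Third, I will titrate around 10 mM with coat, GTP, ATP and a regenerating system, keeping our yeast temperature and a short incubation. A yeast Sec24 B-site mutant will show complete blockade and tell me whether Emp24 depends on this site at all. A reaction without coat and a blot for an ER membrane protein excluded from vesicles will reveal fragmentation. Soluble chaperones would mislead me, since blockade may increase their packaging.

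Fourth, I must allow for fewer vesicles. I will divide Emp24's treated/control ratio by the mean ratio of several B-site-independent cargoes, after checking that they move together. The mammalian reference set needs validating before I borrow it, and the rough halving expected in CHO cells may not carry over.

Finally, I don't know how strongly acetate competes in budding, especially in yeast. I will run both anions at equal ionic strength, with and without drug, before advising the group.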